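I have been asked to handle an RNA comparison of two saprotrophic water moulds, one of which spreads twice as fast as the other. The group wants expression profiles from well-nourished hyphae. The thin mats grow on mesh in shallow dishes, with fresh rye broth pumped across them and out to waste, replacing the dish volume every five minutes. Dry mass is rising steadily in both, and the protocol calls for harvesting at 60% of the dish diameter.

Could these mats be short of nitrogen while still growing? That happens in batch culture, where a small colony draws down a fixed supply of amino acids and keeps adding mass after it is gone. There I would stage each dish by assaying its spent broth. Here, though, the broth is replaced every five minutes, so the supply cannot run down over days of growth. Colony size is a reasonable way to match these cultures. I will harvest both at 60% of the diameter, freeze the mats and extract RNA as planned.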